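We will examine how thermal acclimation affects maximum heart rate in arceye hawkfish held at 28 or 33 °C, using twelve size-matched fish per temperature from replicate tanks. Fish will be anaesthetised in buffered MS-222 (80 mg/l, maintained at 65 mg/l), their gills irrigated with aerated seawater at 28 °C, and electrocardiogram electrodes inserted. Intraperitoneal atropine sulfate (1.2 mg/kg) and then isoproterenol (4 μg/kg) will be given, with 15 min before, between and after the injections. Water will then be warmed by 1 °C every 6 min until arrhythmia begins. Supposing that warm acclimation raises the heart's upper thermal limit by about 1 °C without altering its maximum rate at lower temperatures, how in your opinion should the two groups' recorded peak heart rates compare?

Atropine removes vagal slowing and isoproterenol stimulates β-adrenergic receptors, so heart rate in this preparation should follow the pacemaker's maximum as the water warms. The rate climbs, usually flattens somewhat, and then breaks down into arrhythmia. The recorded peak thus depends both on the rate at a given temperature and on how far warming can continue.

Incomplete drug action in hawkfish would leave the readings below the true maximum. However, 1.2 mg/kg atropine and 4 μg/kg isoproterenol are conventional doses for this assay in teleosts, and the 15 min intervals allow time for them to act. With vagal tone blocked, the additional response to isoproterenol is usually modest, so any shortfall should be small. Both groups are also size-matched, dosed alike and started at 28 °C. To reverse the comparison, a shortfall would have to fall selectively on the warm-acclimated fish, and their unchanged rates at lower temperatures argue against that.

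The two groups should therefore follow the same rising curve, with the warm-acclimated hearts continuing for about one more degree. Assuming a Q10 of roughly 1.3–1.7 near the top of the curve, that degree adds about 3–5%, or less if the curve has flattened strongly, which is small enough that twelve fish per group may not resolve it statistically. The 33 °C fish should reach a slightly higher peak heart rate, by a few per cent, at a temperature about 1 °C warmer.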